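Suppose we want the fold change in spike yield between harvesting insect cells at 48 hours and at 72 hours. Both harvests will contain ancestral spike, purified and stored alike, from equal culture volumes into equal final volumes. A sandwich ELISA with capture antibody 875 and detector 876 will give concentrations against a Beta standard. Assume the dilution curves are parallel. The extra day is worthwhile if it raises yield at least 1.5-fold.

The numerator and denominator of this ratio contain the same variant. That matters because this assay reads ancestral spike about fourfold low against Beta, so an absolute yield or a comparison between variants would require separate, independently quantified standards.

Let C48 and C72 be the true concentrations, and let M48 and M72 be the measured values after correction for dilution. Parallel curves mean that a sample's reading differs from its true concentration by a factor that does not depend on dilution. As both harvests contain the same protein, prepared and stored alike, they share that factor, r:

M48 = r × C48

M72 = r × C72

Dividing gives

M72 / M48 = (r × C72) / (r × C48) = C72 / C48.

The factor cancels whatever its size or cause, and the matched volumes make this concentration ratio the yield ratio too. An ancestral standard would not change the answer.

Use the Beta curve as planned, average the in-range readings for each harvest, and adopt the later harvest if M72 / M48 is at least 1.5.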